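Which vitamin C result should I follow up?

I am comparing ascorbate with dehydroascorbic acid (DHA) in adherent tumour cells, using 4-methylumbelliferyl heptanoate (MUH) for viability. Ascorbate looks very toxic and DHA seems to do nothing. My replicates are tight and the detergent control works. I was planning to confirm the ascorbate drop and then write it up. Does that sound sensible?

It is the DHA result that most needs confirming. MUH reports esterase activity, and in glioblastoma cells, at least, it can barely move when DHA has left only about half the protein of untreated wells. Good replicates and controls cannot expose that.

Repeat the MUH assay, then fix those same wells and stain their protein with sulforhodamine B (SRB). Count cells in parallel wells, and compare everything as a percentage of untreated, subtracting assay blanks first. If SRB and counts drop while MUH holds steady, trust them and report DHA as active but less potent than ascorbate.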